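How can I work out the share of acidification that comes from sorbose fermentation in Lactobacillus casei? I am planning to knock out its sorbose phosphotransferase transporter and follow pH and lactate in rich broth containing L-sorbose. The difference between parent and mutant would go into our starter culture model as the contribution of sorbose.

Any continued fermentation would make that difference an underestimate. E. coli PBIO729 keeps growing on 1% sorbose without the transporter genes sorAM. Deleting its reductase gene sorE ends use, but makes sorbose inhibitory.

To see whether L. casei does likewise, grow both strains for about 72 hours in defined medium with sorbose, glucose or no sugar. Also compare broth growth with and without sorbose, since inhibition could exaggerate the acid deficit and needs reporting. Keep your knockout if it shows no use. Otherwise, try deleting the pathway's reductase, then retest and complement before fitting your model.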